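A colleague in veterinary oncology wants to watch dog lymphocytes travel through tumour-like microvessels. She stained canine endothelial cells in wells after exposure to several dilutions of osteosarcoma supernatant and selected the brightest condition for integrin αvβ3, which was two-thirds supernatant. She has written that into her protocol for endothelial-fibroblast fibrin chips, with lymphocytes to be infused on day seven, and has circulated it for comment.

Picking the brightest well is customary, but it cannot reveal whether a network will stay open. Staining goes on increasing at doses that deform self-assembled vessels. From one-half upward, perfusion becomes undependable, and at two-thirds the culture may pull off the chamber walls. Poor lymphocyte entry could then simply reflect broken plumbing.

She should select the dilution in chips, beginning with one-third and a weaker option such as one-quarter. That guidance is qualitative and derives from one colorectal line, so it needs checking with canine material.

After a day in complete medium, she should stop added VEGF and FGF, as the one-third recipe assumes. Supernatant starts a day later, with all other supplements at their usual final levels. Parallel chips should keep both growth factors, because withdrawal is not always needed for unconditioned vessels to open. Each schedule needs its own control receiving matched cell-free medium.

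The right condition is one whose vessels look bulbous and twisted at a week yet reproducibly conduct 70 kDa dextran from side to side.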